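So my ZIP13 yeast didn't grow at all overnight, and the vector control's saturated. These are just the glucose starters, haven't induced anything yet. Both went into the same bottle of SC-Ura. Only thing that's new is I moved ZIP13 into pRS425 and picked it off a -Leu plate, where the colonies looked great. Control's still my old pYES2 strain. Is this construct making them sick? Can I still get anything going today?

It's almost certainly the medium. pRS425 carries LEU2, whereas pYES2 carries URA3, so your new ZIP13 strain can't grow in SC-Ura and your old control can. The healthy colonies on -Leu fit that, and nothing here suggests the construct is making them sick.

You can get going today. Inoculate from the -Leu plate into SC-Leu with 2% glucose. For cells this afternoon, put a generous loopful into 2 to 5 mL of warm medium, aiming for an OD600 of about 0.2, and shake at 30 °C. Allowing for a lag, you should reach about 0.6 to 1 in five or six hours. Pooling colonies is fine for a pilot, but also start three single-colony overnights for the real experiment. If you have no SC-Leu, a few hours in YPD will do for a rough test while you make some, at the cost of some plasmid loss.

You'll also need a matching control, because the pYES2 strain won't grow in SC-Leu. Transform empty pRS425 into the same parent today and you'll have colonies in two to three days. Until then, the old control in SC-Ura will serve as a negative for a Western, but not for comparing growth.

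Before inducing, check your plasmid map. Plain pRS425 has no yeast promoter or terminator for the insert, so galactose will only work if you brought the GAL1 cassette across with ZIP13 or used a GAL version of the vector. If that's in place, grow tonight's starters in SC-Leu with 2% raffinose, dilute in the morning, and add 2% galactose in log phase. They'll induce much faster than cells coming straight out of glucose.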